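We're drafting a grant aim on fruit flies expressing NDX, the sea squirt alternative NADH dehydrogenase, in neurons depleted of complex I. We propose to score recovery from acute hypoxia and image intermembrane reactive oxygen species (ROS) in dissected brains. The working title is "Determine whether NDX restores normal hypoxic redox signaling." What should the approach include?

One mitochondrial compartment can look rescued while its neighbor responds backward. In mouse glomus cells, yeast NDI1 restores the hypoxic intermembrane ROS rise yet changes the matrix fall to a rise. NDX in flies may act otherwise, and I wouldn't trust its orientation to predict where. Target roGFP separately to both compartments in depleted and wild-type flies, with and without NDX, omitting GFP markers. Compare 400/484 nm ratios before, during and after hypoxia, finishing with 0.1 mM hydrogen peroxide. Write the aim so that "normal" requires both directions to match NDX-free wild type.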